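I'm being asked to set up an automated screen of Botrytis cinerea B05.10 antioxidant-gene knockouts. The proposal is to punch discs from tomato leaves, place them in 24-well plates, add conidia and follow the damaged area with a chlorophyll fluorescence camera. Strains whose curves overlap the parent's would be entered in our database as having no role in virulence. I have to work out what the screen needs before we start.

Before any strain gets that entry, I must test it with the parent on attached bean, Nicotiana benthamiana and Arabidopsis, alongside tomato. Detached tomato leaves can largely mask the defects of these knockouts, most notably those lacking SOD1, and a better camera cannot recover a difference that the tissue doesn't express. The masking is known for detached leaves. For discs it is unproven, but they are cut tomato tissue too, so I'll begin by assuming the same risk.

I'll inoculate the four hosts together with ungerminated conidia at 100,000/mL, in three runs of five plants per host, with at least three sites per plant and strain. Lesions get scored at 60 hours and analysed with a strain × host interaction.

To check the plates, I'll put the parent, a candidate and sod1 on discs, on attached and detached leaves of same-age tomatoes, and on attached bean, using one spore batch and matching droplets. Discs can stand in for a mutant only if they show its defect equally well. Until then, overlapping curves go into the database as "awaiting whole-plant test".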